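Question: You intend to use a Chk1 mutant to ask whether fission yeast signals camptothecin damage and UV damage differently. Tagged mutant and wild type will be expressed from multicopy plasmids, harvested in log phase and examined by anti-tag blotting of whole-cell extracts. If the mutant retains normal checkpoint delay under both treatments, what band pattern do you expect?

Model answer: The design reads a graded response as present or absent, at a sensitivity proven only for wild type. Smaller responses can then pass for none. Similarly, a biotin pulse that labels proteins in cell lines can yield nothing visible in primary T cells, although a larger, longer dose labels them.

Because multicopy Chk1 shifts only fractionally, the mutant might show an upper band after both treatments, one or neither, while being phosphorylated throughout. A small difference could masquerade as damage-specific signalling.

No unshifted lane proves a lack of phosphorylation, even next to shifted wild type. Immunoprecipitate from roughly 10 mg of extract per condition, including untreated cells, and probe for phospho-S345 and the tag. Count any reproducible induced band. For a negative, require comparable recovery, responsive wild type, and blank S345A and vector controls.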